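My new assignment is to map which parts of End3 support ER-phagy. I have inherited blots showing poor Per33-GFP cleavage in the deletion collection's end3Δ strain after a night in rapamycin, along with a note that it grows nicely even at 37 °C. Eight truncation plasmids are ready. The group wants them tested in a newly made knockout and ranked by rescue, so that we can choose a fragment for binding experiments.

Ordinarily I would transform the new knockout and compare overnight cleavage, but that could rank the fragments by how well they keep cells alive. An END3 null should struggle at 37 °C. Ours is probably suppressed, and I expect a remake carrying empty vector to die extensively in rapamycin, leaving me no baseline.

Growth is my only evidence, so I'll first spot old and new knockouts beside the parent at low and high temperatures. I'll also measure early and late survival in the drug, keeping the overnight design only if the new null holds up.

Otherwise, the fragments go into an auxin-inducible End3 degron strain. Removing Pan1 as well is the established option, but End3 fragments couldn't replace Pan1, so I must verify that End3 depletion alone gives a defect that full-length End3 rescues. After 90 minutes in 250 µM auxin, I'll confirm depletion and add 200 ng/mL rapamycin. I'll compare the share of Atg11 puncta with Atg40 at zero and three hours, including solvent and untagged controls. My ranking will describe that early step only.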